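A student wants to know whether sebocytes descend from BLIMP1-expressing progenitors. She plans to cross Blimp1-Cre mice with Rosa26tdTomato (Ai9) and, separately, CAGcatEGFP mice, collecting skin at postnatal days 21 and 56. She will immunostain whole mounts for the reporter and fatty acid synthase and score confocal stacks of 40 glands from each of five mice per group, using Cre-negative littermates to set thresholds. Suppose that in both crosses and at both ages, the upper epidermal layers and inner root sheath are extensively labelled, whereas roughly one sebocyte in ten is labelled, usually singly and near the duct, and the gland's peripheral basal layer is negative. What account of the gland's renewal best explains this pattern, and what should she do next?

The telling detail is that labelled sebocytes occur singly near the duct, where the oldest cells lie. Cre marking is permanent and inherited, so BLIMP1-positive progenitors supplying the gland would produce labelled groups extending inward from the periphery, and much of the gland should be labelled by day 56.

Could silent reporters be hiding descendants? Both use the CAG promoter, but it plainly works in the mature sebocytes that are labelled, and two different proteins at separate loci are very unlikely to fail in the same pattern. Silence confined to basal cells would still leave most of their mature progeny labelled.

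The best account is that the gland is renewed by progenitors that have not expressed Blimp1, with some sebocytes switching it on during terminal differentiation, shortly before they disintegrate. Labelling in the differentiated epidermis and inner root sheath fits this.

She should next co-stain for BLIMP1 and Ki67, expecting BLIMP1 in mature, nondividing cells, and then trace basal cells with a sparsely induced driver such as K14-CreER to identify the renewing clones.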